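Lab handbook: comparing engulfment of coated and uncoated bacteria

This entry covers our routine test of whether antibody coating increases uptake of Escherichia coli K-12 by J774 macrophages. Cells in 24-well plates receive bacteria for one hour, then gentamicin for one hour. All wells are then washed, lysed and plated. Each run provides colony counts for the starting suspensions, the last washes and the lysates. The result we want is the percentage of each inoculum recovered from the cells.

Use the standard gentamicin procedure for this test. Aminoglycosides distort survival comparisons when they stay in the medium for hours after the initial kill, because macrophages gradually take them in and expose the bacteria inside. Here, every well is harvested as soon as the one-hour kill ends. There is no maintenance period to remove, and the usual uptake calculation applies.

1. Use the lowest gentamicin dose that kills both preparations completely within one hour in culture medium. Any survivors outside the cells could be counted as engulfed.
2. Dilute and plate each inoculum. Coating and handling can change the viable count, so each preparation needs its own denominator.
3. Add about one bacterium per macrophage to replicate wells and incubate for one hour. Keep cell numbers and timing equal, since both affect uptake.
4. Wash three times with warm medium. This removes most free bacteria before treatment.
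5. Apply gentamicin for one hour to kill the remaining external bacteria. Stagger large runs so that every plate receives the same exposure.
6. Wash three times with 1 ml of warm drug-free medium, and plate a sample of the last wash. Washing limits drug carryover onto the agar, and the sample checks for live bacteria outside the cells.
7. Inspect the monolayers, because lost macrophages would make uptake look lower.
8. Lyse immediately, plate serial dilutions and count colony-forming units (CFU). Delay gives the macrophages more time to kill what they have engulfed.
9. Calculate percentage uptake as 100 × lysate CFU / inoculum CFU, using totals per well. Compare coated and uncoated preparations across independent runs, since macrophage activity varies from day to day.

Report the result as viable bacteria recovered at two hours, with no adjustment for the antibiotic.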